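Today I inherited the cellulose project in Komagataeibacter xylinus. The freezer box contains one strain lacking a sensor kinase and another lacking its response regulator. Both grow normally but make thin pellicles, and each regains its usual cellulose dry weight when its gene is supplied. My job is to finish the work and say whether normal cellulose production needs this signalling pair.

Most people would repeat the weighings and answer yes. Yet more replicates would leave me without any culture that lacks the whole pair. The remaining kinase might phosphorylate other regulators. The remaining regulator might collect phosphate elsewhere, with no kinase to switch it off. Either could thin the pellicle, and complementation would fix it simply by reuniting the partners.

I therefore need an unmarked, in-frame double deletion with no functional domains left. I will restore both genes to it at near-native expression, and grow it beside the complemented singles and empty-vector versions of the wild type and all three mutants.

Before weighing, I will decide what loss of yield matters. If the double falls short and the pair rescues it, normal production needs the system. If the confidence interval for its difference from wild type excludes that loss, the system is dispensable in this medium, however poor the singles look. An interval covering both zero and a meaningful loss calls for more cultures. For now, I can write only that losing either gene lowers yield.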